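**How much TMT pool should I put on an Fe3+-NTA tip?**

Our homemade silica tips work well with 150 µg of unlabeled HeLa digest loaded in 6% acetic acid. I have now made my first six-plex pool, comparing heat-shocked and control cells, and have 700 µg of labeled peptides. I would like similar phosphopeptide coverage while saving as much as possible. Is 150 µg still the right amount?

**Best answer**

You cannot assume so, because neither that buffer nor its yield carries over reliably. Once tagged with TMT, phosphopeptides are more likely to pass straight through, and even 6% acetic acid can be too harsh. Switching to TiO2 is no cure, as it leaks them too.

Equilibrate and load in **0.5% acetic acid in water, at about pH 3**. Save the stringency for a wash of 1% TFA in 80% acetonitrile, rinse with loading buffer, elute with 200 mM ammonium dihydrogen phosphate, and desalt.

No universal recovery figure exists, so try both loading buffers on small, equal aliquots. Collect everything that passes through, dry and desalt it, and enrich it again under the mild conditions. For each peptide, divide its first-eluate precursor area by the sum from both eluates. Treat that recovery as optimistic, since some material may bind neither time. A pure eluate and tidy reporter ratios cannot substitute for this check.

Your input is then 150 µg × unlabeled recovery ÷ labeled recovery, with both measured the same way.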